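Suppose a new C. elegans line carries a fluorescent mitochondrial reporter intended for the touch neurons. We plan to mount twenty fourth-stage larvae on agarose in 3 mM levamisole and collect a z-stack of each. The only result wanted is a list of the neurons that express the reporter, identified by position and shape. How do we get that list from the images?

A neuron's mitochondrial signal is the sum of two contributions, M moving organelles and S stationary ones. Motility is M/(M + S). In posterior touch neurons at this stage, 3 mM levamisole roughly doubles that fraction compared with drug-free membrane restraint, which matters when the goal is baseline transport.

Identifying an expressing cell, however, requires only that M + S gives a visible signal. A mitochondrion that starts moving keeps its label, so the list is unaffected. Mount the larvae in levamisole as planned, and record which neurons fluoresce in each.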